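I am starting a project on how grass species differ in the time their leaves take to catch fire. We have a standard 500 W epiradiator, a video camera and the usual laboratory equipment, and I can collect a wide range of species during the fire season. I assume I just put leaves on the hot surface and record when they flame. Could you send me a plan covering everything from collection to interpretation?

Build a holder that keeps the leaves about 1 cm above the disc, using 2-mm wire mesh. On the surface itself, grass can burst into flame as quickly as you can load it, erasing the differences you want to measure. Neither more samples nor quicker filming is likely to restore them, whereas reduced heating typically gives you about 1–4 s to work with.

1. Calibrate the holder while it is empty. Look for 370–400 °C on a thermocouple at mesh level, under a constant vertical airflow of 0.1 m/s.
2. Divide each plant's leaves into two lots. Seal one and burn it within 48 hours. Weigh the other, dry it at 70 °C for a minimum of 48 hours, and reweigh it.
3. Prepare 0.2 g loads of 2-cm segments. Lighter loads sometimes will not ignite, and heavier ones can bring the height of the heap into play.
4. Run a pilot, as there is little evidence on how well these settings carry between rigs. Your driest, thinnest leaves need a delay covering many frames and clearly longer than loading takes. If they lack one, raise the holder. Your wettest, thickest leaves need to flame, so lower it if they just smoulder.
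5. Secure the geometry, and work out plants per species from the pilot's variability.
6. Film both lots at 25 frames per second. The delay in seconds is the number of frames from loading to first flame divided by 25. Watch for values crowding against your timing limit.
7. Compute moisture content as (fresh mass − dry mass)/dry mass, and subtract the dry delay from the fresh delay to obtain its effect. Very moist leaves can take several times longer than dried ones.

When interpreting the results, remember that an overall species effect does not establish an exact order. Compare with published times only if sample position, temperature and ignition source match, since a pilot flame may shorten delays. Claims about how entire plants burn require whole-plant tests.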